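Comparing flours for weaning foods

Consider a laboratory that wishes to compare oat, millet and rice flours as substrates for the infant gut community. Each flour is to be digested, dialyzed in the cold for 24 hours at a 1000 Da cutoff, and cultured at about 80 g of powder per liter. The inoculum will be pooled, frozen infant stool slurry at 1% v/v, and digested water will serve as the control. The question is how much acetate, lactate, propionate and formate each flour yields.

A final concentration equals what was present initially, plus what was made, minus what was used. Under these conditions the initial amounts often differ between foods, and subtracting the control's final value leaves those differences in place. Formate with oat flour can even start high and fall while acetate, lactate and propionate rise. A culture can thus finish above the control in an acid that it has been losing.

Sample all vessels directly after inoculation, centrifuge cold at once, and freeze the supernatants. For every acid, first calculate ΔC = C(t) − C(0) within each vessel. Then take ΔC(flour) − ΔC(control) as the flour's net effect.

If the early acids enter with the digests, as is the likeliest account, they will also appear in uninoculated digest mixed with medium, so assay that too. A further sample at 30 minutes shows whether acids climb fast enough for a late baseline to matter.

Report every flour's baseline, and compare the three on their net effects, reserving endpoint subtraction for starting gaps measured to be negligible.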